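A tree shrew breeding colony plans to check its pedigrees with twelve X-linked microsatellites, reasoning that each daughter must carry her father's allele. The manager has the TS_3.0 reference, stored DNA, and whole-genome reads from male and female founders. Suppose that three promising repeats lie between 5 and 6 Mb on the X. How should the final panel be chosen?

**1. Markers are usually picked by their coordinates. Why does that fail here?**

Although TS_3.0 lists no Y, the stretch labelled X at roughly 4.54–6.14 Mb occurs only in males and is likely misassembled Y. Daughters would lack a marker specific to it, so true fathers could appear to have passed on nothing.

**2. What should the manager calculate for each marker?**

She should measure DNA depth in the surrounding windows, including sites with no reads, normalise each founder to its autosomes, and divide the female mean by the male mean. X-specific sequence gives about two, while autosomal or pseudoautosomal sequence gives about one. As a starting threshold for windows, anything under about 0.3 is candidate Y. The calculation must be local, because the X overall still gives about two.

**3. Which markers belong in the panel?**

Exceeding 0.3 is insufficient, since Y sequence can score higher when X or repeat reads mismap to it. She should confirm Y candidates by male-specific PCR, replace the three repeats in the male-only block, and fill the panel from regions with ratios near two.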